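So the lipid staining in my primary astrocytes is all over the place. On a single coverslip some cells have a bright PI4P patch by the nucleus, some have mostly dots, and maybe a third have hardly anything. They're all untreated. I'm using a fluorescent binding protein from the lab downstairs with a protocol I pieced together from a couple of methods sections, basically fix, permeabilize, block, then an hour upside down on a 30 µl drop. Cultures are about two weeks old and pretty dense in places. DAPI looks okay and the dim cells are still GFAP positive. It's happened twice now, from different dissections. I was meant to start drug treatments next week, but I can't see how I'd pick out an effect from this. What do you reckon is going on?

My best bet is uneven permeabilisation. Dense, overlapping astrocytes get too little detergent, while exposed ones can lose lipid, especially with Triton. Methanol also strips it. Next likeliest is uneven contact or drying on the drop, followed by real differences between cells.

Look at where the dim cells sit on your existing coverslips. Dense patches suggest poor access, while an edge-to-centre gradient suggests the drop. Then co-stain for GM130, which faces the cytosol. Cells missing both signals weren't opened, whereas good GM130 without PI4P suggests extraction or truly low lipid. Dots matching GM130 are simply dispersed Golgi.

For the next run, replate to about 60% confluence. Fix in 2% methanol-free formaldehyde for 15 minutes, quench with 50 mM ammonium chloride, and compare 10, 20 and 40 µM digitonin for exactly five minutes, omitting detergent afterwards. Block, then stain face up in a humid box with about 100 µl of freshly spun probe, which removes aggregate dots. Wash briefly and post-fix for ten minutes.

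If your probe is P4C, also try fixing in warm 4% formaldehyde with 0.2% glutaraldehyde, quenching, then staining for an hour on ice in 0.5% saponin and 5% BSA. This preserves surface PI4P alongside the Golgi and endosomal pools, though it needs checking in astrocytes.

Choose the mildest condition giving even GM130, and check that 1 µM PIK-93 for 30 minutes reduces the Golgi PI4P signal. Hold the drugs until two untreated runs agree. If variation persists, measure within GM130 masks, include the dim cells, and compare treatments within each dissection.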